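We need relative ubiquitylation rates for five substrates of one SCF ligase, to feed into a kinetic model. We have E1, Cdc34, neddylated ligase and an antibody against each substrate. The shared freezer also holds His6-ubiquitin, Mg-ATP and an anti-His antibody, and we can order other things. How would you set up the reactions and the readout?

Your model is meant to describe natural molecules, while the handiest readout would measure a tagged one. Whatever is attached to a protein can block contacts or supply new ones, and unevenly across the cases being compared. Fusing dimeric GST to inactive Parkin, for example, lets it collect on damaged mitochondria, probably by strengthening its binding, and so hides a real difference from the active enzyme.

For you, the attachment would be the His6 on the freezer's ubiquitin. Its known effect runs the other way, creating a difference by lowering activity. Your model could then record a reagent's handicap as the ligase's preference.

His6 on ubiquitin can greatly slow modification of one substrate while leaving another alone, so normalising to a good control won't correct it. Order untagged ubiquitin and use your substrate antibodies. Start with 0.2 µM substrate, 75 µM ubiquitin, 170 nM E1, 0.25 µM Cdc34, 50 nM ligase and 5 mM Mg-ATP at 30°C. Stop aliquots at 0, 2, 5, 15, 45 and 90 minutes. Calculate conversion as 1 − U(t)/U(0), where U is the unsaturated, unmodified band, and give the model the initial ligase-dependent rates.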